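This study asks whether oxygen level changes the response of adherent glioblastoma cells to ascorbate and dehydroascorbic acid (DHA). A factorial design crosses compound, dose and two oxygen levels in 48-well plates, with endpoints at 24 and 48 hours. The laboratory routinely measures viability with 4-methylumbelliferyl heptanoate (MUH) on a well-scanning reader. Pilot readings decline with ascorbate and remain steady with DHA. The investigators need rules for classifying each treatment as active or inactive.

No DHA condition will be classified as inactive from MUH alone. The assay reports summed esterase activity, which represents cell number only if activity per cell is stable. With DHA, glioblastoma wells can retain nearly full fluorescence despite a protein deficit of up to about half. Scanning more of each well cannot correct this, and neither good precision nor a confirmed ascorbate response excludes it. Because the evidence is limited to a few lines and another plate format, the gap will be measured at each oxygen level.

Every assay well will provide both MUH and sulforhodamine B (SRB) protein readings. Each endpoint will have its own plates, seeded so that untreated wells remain in both linear ranges. Parallel wells will be counted by serial imaging that begins before treatment.

Wells will be washed with PBS, given 100 µg/mL MUH in medium free of serum and phenol red, and held at 37 °C for no more than an hour. Fluorescence will be excited at 355 nm and collected at 460 nm.

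Two cold PBS washes will follow immediately, then fixation in 10% trichloroacetic acid for 30 minutes at 4 °C, four water rinses and drying. Staining will use 0.4% SRB in 1% acetic acid for 10–30 minutes. After rinsing in 1% acetic acid and drying, bound dye will be dissolved in 10 mM Tris base and read at 520 nm, with the 620 nm value subtracted.

Each readout will be expressed as 100 × (treated − blank) / (untreated − blank), using controls matched for oxygen and time. Both will be reported for all doses.

Where SRB and counts decrease without a change in MUH, the treatment will be classified as active, and those two measures will determine its ranking against ascorbate and any oxygen effect. Flat MUH results lacking a second readout will be recorded as unresolved and repeated. Claims of killing will require a dead-cell stain, since growth delay also lowers cell number.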